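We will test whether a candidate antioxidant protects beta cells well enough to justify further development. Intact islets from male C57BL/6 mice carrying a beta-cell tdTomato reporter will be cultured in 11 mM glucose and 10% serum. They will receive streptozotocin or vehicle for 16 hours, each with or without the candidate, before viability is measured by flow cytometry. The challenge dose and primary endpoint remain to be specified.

Challenge with 1 mM freshly dissolved streptozotocin, and make living beta-cell number the primary endpoint. That dose injures beta cells selectively. At 1.5 mM nearly all islet cells die, so the candidate would be tested against general killing.

Count viability-dye-negative cells with and without tdTomato, including shed cells and correcting recovery with beads. Dead cells cannot be typed because the reporter is lost. Divide each count per starting islet by its matching streptozotocin-free control. If the challenge alone lowers both populations, reduce it. Advance the candidate only if beta-cell survival rises under a selective challenge.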